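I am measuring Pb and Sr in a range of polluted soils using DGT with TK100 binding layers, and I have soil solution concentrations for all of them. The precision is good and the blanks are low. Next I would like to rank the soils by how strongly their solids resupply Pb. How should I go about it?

First redeploy with Chelex binding layers, keeping all other conditions the same. Build your ranking on R, the Chelex DGT concentration of Pb over its soil solution concentration. TK100 puts protons into the soil, which is the likely reason it can overstate Pb resupply some three- to tenfold, however good the precision. Expect the largest distortion in poorly buffered soils, which could reshuffle your ranking. Until you have the Chelex numbers, regard your present Pb values as ceilings. You can carry on using TK100 for Sr and isotope work.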